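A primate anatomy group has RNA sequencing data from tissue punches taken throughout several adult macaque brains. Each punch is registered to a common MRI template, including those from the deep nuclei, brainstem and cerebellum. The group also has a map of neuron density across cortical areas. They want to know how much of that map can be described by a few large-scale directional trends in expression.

Suppose centered expression follows X = YB + E, where Y holds standardized (|x|, y, z), B holds gene slopes and E is noise. Then Cov(Y, X) = Cov(Y)B. Partial least squares extracts its weights from this covariance. If the slopes span the brain, keeping only cortex discards informative contrasts along them.

Therefore, fit every punch, preserving differences between structures. Compute scores T = XR from the fitted rotation R, and only afterward average cortical scores by area and regress density on them. Shared slopes are an assumption in macaques, so check against a cortex-only fit.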